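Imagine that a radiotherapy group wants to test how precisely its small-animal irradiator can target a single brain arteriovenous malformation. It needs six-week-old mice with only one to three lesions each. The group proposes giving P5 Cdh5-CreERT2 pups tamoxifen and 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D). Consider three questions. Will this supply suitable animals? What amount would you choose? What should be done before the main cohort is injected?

1. Will it supply suitable animals? No. That dose looks small but produces dozens of lesions and shortens survival.

2. What amount is appropriate? Use 3×10⁷ GC, which yields about two lesions and mice that reach adulthood. Newborn endothelium may be especially responsive to mutant KRAS, or very few transduced cells may suffice to seed a lesion.

3. What comes first? Test the lot in one or two litters, recording deaths and whole-brain counts at P42. Adjust about threefold as needed, and proceed when most mice survive with one to three lesions.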